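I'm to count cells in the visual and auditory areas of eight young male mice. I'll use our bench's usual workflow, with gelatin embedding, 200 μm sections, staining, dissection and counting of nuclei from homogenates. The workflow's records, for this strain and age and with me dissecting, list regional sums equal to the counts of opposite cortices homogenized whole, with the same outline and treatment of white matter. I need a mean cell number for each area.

The detail that matters is that our regional sums already equal the whole counts, with the same tissue included on both sides. Ordinarily I'd be wary of absolute numbers from this preparation. When fixed mouse cortex is embedded, sectioned and divided into gray matter areas, the pieces come to roughly a quarter to a third less than the other side counted intact, and nothing need look wrong at the bench.

The way to find out is to compare matched hemispheres, and our records contain exactly that comparison. They cover these mice, this workflow and my own dissection. With no gap, I have nothing to correct and no reason to repeat the exercise. Applying a multiplier would only add cells that I have no evidence for.

So I'll dissect the visual and auditory areas as usual, pool each area's pieces within each mouse, and homogenize them. I'll multiply the concentration of nuclei by the suspension volume, average across the eight mice, and report those counts as they stand.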